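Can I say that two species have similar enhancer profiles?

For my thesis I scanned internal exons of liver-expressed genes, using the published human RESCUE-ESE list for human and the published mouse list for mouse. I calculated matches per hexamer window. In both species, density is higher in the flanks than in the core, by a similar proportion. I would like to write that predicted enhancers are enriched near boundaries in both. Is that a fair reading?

Yes, it is. Using a separate list for each species causes trouble when one of them has an unusual base composition and favours amino acids that are avoided near exon ends. That is the concern with the zebrafish RESCUE-ESE set, which will probably flatten or invert a boundary profile. Your lists are the human and mouse ones, and both are already known to favour the amino acids preferred near boundaries. You have no reason to replace them or redo the scan.

Finish in the usual way. Give the flank-to-core ratio for each exon end in each species, and attach confidence intervals by bootstrapping genes. State the region widths and make sure that flanks and cores do not overlap in short exons. Base the comparison on the ratios, since raw density depends partly on how many motifs a list contains.

Keep the word "predicted" in your sentence. The scan shows where the motifs lie, while showing that a particular occurrence promotes splicing would take an experiment.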